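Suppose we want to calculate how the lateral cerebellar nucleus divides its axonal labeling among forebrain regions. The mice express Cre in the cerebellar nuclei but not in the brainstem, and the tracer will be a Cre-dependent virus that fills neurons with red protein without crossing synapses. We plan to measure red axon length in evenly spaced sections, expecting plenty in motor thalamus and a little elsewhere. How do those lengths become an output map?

Labeled axon length in a region is the sum of contributions from all labeled neurons projecting there. After background subtraction, write L = C + P, where C comes from the cerebellum and P from the nearby parabrachial nucleus.

A parabrachial neuron contributes only if it contains both Cre and the Cre-dependent fluorescent gene. In Ai14 mice given AAV1-Cre in the cerebellar nuclei, every cell carries that gene, and some parabrachial cells tend to be infected despite a tidy injection. There, P cannot be set to zero in regions such as reuniens or the amygdala.

Here the virus brings only the fluorescent gene. Parabrachial neurons lack Cre, and no label reaches them across synapses, so P = 0 and L = C.

Verify that the filled somata occupy the lateral nucleus, then total the axon length in each region. Assuming equal sampling and detection across regions, a region's share is its L divided by the sum of L over all forebrain regions. Report these shares as cerebellar output, with no parabrachial correction.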